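Lung cultures grown in air are used to compare how quickly cells transport nanoparticles. Different lines, however, cover themselves with different depths of liquid. A deeper layer lengthens the journey and may make the cells beneath it seem slow.

Similarly, observers may sort briefly glimpsed items better by one rule than another, probably because that rule groups the least visible items, so seeing nothing hints at the answer. Both scores can reflect an incidental difference between the things compared.

Exercise.

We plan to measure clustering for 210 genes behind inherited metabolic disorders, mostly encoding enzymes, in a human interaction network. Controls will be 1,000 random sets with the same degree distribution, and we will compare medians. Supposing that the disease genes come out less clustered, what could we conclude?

Solution. Only that they are less clustered than those controls. The groups also differ in function, which feeds into clustering as depth may feed into crossing time, or visibility into accuracy. Metabolism is sparsely connected, so ordinary enzyme biology could pass for a disease signature.

Functions have characteristic network positions that degree matching does not equalise. Compare against non-disease sets of the same functional composition. Because genes carry multiple annotations, sampling term by term fails. Start with 210 annotated non-disease genes and accept random swaps only when they bring counts across several dozen process terms closer to the disease counts. Repeat for 1,000 sets. A vanishing gap is consistent with functional composition, while a surviving one goes beyond annotated function without proving causation.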